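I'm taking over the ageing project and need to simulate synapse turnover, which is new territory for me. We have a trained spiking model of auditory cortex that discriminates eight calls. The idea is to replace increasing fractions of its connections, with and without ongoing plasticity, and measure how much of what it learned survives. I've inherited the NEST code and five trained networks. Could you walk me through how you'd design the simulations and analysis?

I'd run matched frozen and plastic copies of each network through gradual turnover. First reproduce the inherited accuracy in the original NEST version, then check that exporting and rebuilding the connections leaves it unchanged.

Replace 0, 5, 10, 20, 40 and 80% of the original excitatory-to-excitatory synapses over ten steps, with five seeds per network, giving 300 runs. Give each replacement the same target, a new eligible source and a weight from the pre-training distribution. Rebuilding from edited connection tables is usually easier to verify than disconnecting in place. Add a control that retains the old weights to separate rewiring from lost drive.

Between steps, play both copies the same calls, perhaps 20 presentations of each, piloting that number because recovery depends on plasticity per replacement. The plastic 0% condition reveals drift from learning alone. If you're interested in maintenance without practice, substitute background activity.

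Test with plasticity off on about 50 held-out trials per call. The original decoder measures whether the old code survives, while a refitted one measures whether information remains. Record firing rates too, since silence or runaway activity can masquerade as forgetting.

Fit decoders to the untrained network as a baseline and, if training shifted the excitation/inhibition balance, to a frozen untrained copy with inhibition scaled to the trained balance. Balance alone can improve decoding, so if that copy has similar activity and accuracy, surviving refitted accuracy needn't mean that learned connections survived.

Plot accuracy against turnover, with those baselines and chance at 12.5%, and estimate where half the above-chance performance is lost. Compare conditions within each network, averaging seeds first, because your sample size is five.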